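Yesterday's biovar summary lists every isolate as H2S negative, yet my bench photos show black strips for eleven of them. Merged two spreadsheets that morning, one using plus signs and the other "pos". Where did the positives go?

Most likely they were lost when the merged column was converted to positive or negative. A rule that recognises only one spelling and calls everything else negative will silently erase the other. Your photos are the primary record, and the original sheets probably still hold the results, so leave those untouched and work on copies.

Trace one of the eleven from its source sheet through the merged sheet to the summary, then see which sheets the other ten came from. If "+" or "pos" survives in the merged sheet, the summary rule is at fault. If all eleven came from one sheet, that sheet's notation is being missed. If they came from both, the rule probably expects something else, such as "positive" or 1, or points at the wrong column. Trailing spaces also defeat exact matches.

If the merged cells are blank or show errors, the merge itself lost them. Look for a second H2S column created by slightly different headers, or isolate IDs that failed to match because of spaces or dropped leading zeros. Spreadsheets can also treat a leading plus sign as the start of a formula, so import that column as text.

To fix it, list the distinct values in each source and map them explicitly into a new column, with "+" and "pos" becoming "positive" and each negative notation becoming "negative". Make anything else, including blanks, show as "check". Merge again by isolate ID, refresh any pivot table, and confirm that the positives add up to the source totals and include your eleven. If the originals lack them too, re-enter them from the photos.

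Tell anyone who has yesterday's summary to disregard it, because the biovar calls need regenerating. In C. fetus subsp. venerealis, for example, a lost H2S positive turns intermedius into biovar venerealis. Check the other merged test columns for the same fault, and use one template with a dropdown list from now on.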